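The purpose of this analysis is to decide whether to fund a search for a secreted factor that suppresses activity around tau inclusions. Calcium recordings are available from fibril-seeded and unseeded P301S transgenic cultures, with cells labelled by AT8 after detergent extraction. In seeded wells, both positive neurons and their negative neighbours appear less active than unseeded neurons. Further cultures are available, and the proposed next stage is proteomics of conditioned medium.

The funding decision will wait until the neighbours have been reassessed. Extraction can remove evidence of their own early pathology, making a cell's own deficit resemble an effect of nearby cells. This possibility rests on limited evidence, and laboratories disagree, so it will be checked locally.

1. We will compare AT8 in seeded and unseeded P301S cultures fixed in 4% paraformaldehyde and only then permeabilised.
2. We will repeat the recordings, including seeded and unseeded wild-type cultures.
3. If pilot staining distinguishes the conditions, blinded scorers will assign unextracted cells to inclusion, early-pathology or apparently unaffected classes, using unseeded P301S baselines. If AT8 is uniformly high, they will score inclusions alone by MC1, pFTAA or extraction.
4. We will compare each class with unseeded P301S neurons across several thresholds.

A neighbour deficit confined to early-pathology cells will weaken the case for proteomics, without proving that this pathology causes it. A deficit in cells that remain negative will justify further testing, but could reflect undetected pathology or network effects and will not establish a secreted factor.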